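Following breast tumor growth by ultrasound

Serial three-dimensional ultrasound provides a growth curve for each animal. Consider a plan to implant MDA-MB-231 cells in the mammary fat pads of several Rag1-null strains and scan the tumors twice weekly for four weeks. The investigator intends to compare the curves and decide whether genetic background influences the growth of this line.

The most valuable change is to add a second implantation site. Over four weeks, this line forms its largest flank tumors in Rag1-null NOD mice and its smallest in C57BL/6, but the strains do not differ detectably in the fat pad. However precise, a scan of the fat pad cannot show what would happen in the flank.

The flank alone is also insufficient. In SCID mice, at a lower dose over about eight weeks, loss of stromal integrin α11 reduces fat pad growth without a detectable subcutaneous effect, although some effect there cannot be excluded.

Proceed as follows.

1. Divide age-matched females of every strain between the subcutaneous flank and the fourth mammary fat pad, with one site per mouse. This doubles the number of groups.
2. Match implantation procedure and pain relief. Differences in sex or surgery might account for the contrast between sites, as might the untested possibility that the fat pad provides support that restrictive hosts lack.
3. Prepare one suspension and give each animal 2.5 million cells in 100 µL of Dulbecco's phosphate-buffered saline.
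4. Scan all groups on the same schedule. At the endpoint, verify placement and weigh the excised tumors.
5. Model log weight using strain, site and their interaction. For the curves, include time and account for repeated measurements. Test the interaction directly, because significance at just one site does not establish a difference between sites.
6. Report any null with the site at which it was obtained.

Before reducing later work to one site, pilot both with the intended hosts, procedure, dose and duration. If the weight ratios between hosts differ by site, retain both, although this does not reveal the cause. Retain both also when confidence intervals are wide or no gap appears anywhere. When both sites show a similar host gap with narrow intervals, use either for growth comparisons under those conditions.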